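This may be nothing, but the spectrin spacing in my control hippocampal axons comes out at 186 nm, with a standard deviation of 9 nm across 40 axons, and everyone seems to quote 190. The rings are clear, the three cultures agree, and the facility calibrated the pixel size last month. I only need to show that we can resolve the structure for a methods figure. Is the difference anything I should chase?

No, there's nothing to chase. The 190 nm everyone quotes is a rounded figure, and published means generally fall around 180 to 190 nm. Yours is about 2% below the quoted value, a difference that peak fitting or sample preparation can easily produce. With clear rings, three agreeing cultures and a recent calibration, you have shown that you can resolve the structure.

For the figure, I'd show one representative axon with a scale bar, an enlarged stretch of about 2 µm, and its intensity profile along the axis. Add the autocorrelation with the first peak marked and, if there's room, a plot of the 40 spacings colored by culture. A diffraction-limited view of the same stretch makes the gain in resolution obvious, if you already have one.

The legend could read, "Spectrin spacing was 186 ± 9 nm (mean ± SD, 40 axons from three independent cultures), consistent with the reported periodicity of approximately 190 nm." Xu, Zhong and Zhuang (Science, 2013) is the standard reference, and you don't need a statistical test against 190.

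In the methods, give the pixel size and say how you extracted the spacing. Export the enlarged panel with pixels of about 20 nm or smaller, as your data allow, and check it at final print size so the rings stay distinct.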